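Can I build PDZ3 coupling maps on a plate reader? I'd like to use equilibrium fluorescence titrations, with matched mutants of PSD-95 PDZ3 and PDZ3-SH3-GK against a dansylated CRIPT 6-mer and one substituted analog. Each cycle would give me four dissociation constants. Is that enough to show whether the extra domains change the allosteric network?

Add plates for the native 15-mer, with identical cycles in both proteins. In kinetic measurements, the dansylated 6-mer gives largely opposite couplings in these constructs, while extension weakens them and brings the maps closer. Whether residues or dye placement drives this is unresolved. Equilibrium readings may average conformations, so your pattern could differ, but switching instruments doesn't make one probe representative.

Calculate multidomain minus isolated coupling for each length, with replicates and propagated errors. Claim a neighboring-domain effect, for these ligands, where the difference survives both.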